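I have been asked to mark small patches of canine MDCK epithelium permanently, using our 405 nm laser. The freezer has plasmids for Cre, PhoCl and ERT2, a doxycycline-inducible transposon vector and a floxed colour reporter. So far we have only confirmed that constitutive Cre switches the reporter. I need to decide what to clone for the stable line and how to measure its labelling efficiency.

My instinct is to hang PhoCl and ERT2 on each end of Cre for a tight cage. But that protein can turn red in stable cells without recombining anything. It needs two separations: if each has probability p, only p² gets free, assuming independence. That explanation is unproven, and missing N-terminal Cre residues could also matter.

I can cover both possibilities with Cre-PhoCl-ERT2-linker-ERT2, keeping Cre full length and its N-terminus free. One cut then drops both anchors. The linker will be about seven glycine and serine residues. A lone ERT2 would leak heavily, and even two will leak somewhat, so expression must be low and brief.

I'll sort for dim expressers before adding the reporter, try 2-10 nM doxycycline for 24 hours, and wash. Straight afterwards I'll start three 30-second exposures at 0.5 mW/mm², four hours apart.

On day six I'll count switched cells against untreated, light-only and doxycycline-only controls. Evidence across cell types is thin, so those counts will decide whether this suits MDCK.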